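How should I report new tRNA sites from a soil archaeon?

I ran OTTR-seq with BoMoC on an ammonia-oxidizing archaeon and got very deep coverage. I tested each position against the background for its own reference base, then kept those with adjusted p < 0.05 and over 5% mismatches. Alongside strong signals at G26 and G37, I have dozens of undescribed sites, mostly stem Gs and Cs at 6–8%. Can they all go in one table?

Scattered Gs and Cs at 6–8% are what background looks like in these libraries. Those bases are noisier than A and U, and their noise varies by site, so deep coverage lets unmodified positions pass even your base-specific test.

Make two tables. Keep adjusted p < 0.05 for both, but reserve high confidence for rates exceeding 10% at G/C or 5% at A/U. Your stem sites belong under moderate confidence, although some may be real. These limits are rules of thumb, so compare them with your own per-base rate distributions.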